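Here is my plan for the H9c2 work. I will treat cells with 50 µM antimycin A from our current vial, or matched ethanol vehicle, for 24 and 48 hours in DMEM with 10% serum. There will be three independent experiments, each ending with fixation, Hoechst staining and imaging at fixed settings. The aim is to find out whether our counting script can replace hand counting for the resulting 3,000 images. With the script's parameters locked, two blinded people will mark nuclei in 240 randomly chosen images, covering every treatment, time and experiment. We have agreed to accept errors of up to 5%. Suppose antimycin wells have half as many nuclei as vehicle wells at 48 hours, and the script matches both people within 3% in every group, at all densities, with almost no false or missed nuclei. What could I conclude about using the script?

Your script would have its hardest time in the antimycin wells, where dying cells can have small, bright or fragmented nuclei. It might split one nucleus into several or overlook a shrunken one. Crowded vehicle wells pose the opposite risk of merging neighbours. Either error could distort the treatment difference, but you sampled every treatment, time and experiment, and agreement held within 3% in every group and at all densities.

Matching totals can conceal missed nuclei that are offset by false ones. Your people marked individual nuclei, though, and you found almost none of either error, so cancellation is not the explanation. Nor could the script have been adjusted to fit their answers, since its parameters were locked. Having two blinded counters also makes it unlikely that it merely shares one person's habits or expectations.

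Are 240 images enough to speak for 3,000? They were drawn at random from the very set you want to analyse, all taken at fixed settings, and they average twenty for each combination of treatment, time and experiment. An occasional bad field could escape that sample, but a failure common enough to shift the group counts appreciably would very probably have appeared.

You might also wonder about the potency of your current vial, or whether the halving reflects death, detachment or slower division. Those questions matter for a claim about what antimycin does. They do not affect whether a script and a person find the same nuclei in the same picture, and the halving has usefully tested the script across the range of counts you need.

On those results, you could conclude with good confidence that the script meets your 5% limit and can replace hand counting for this image set. That conclusion covers these cells, this stain and these imaging conditions. Run it on all 3,000 images with the parameters unchanged, and report the agreement from the 240 as your validation. More hand counting would cost you time with little chance of changing the answer.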